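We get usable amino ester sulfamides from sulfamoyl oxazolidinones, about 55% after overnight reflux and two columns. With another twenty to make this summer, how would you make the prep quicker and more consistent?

First check existing products by carbon NMR or HPLC, since refluxing with base can give epimers that survive columns. If they're clean, keep the route, run it in parallel and aim to drop one column.

- Make each shared sulfamoyl oxazolidinone in one large batch, and store it cold and dry.
- Use sealed vials in a heating block, at about 0.3 M in dry acetonitrile with 1.2 to 1.5 equivalents of amino ester.
- Limit triethylamine to about 1 equivalent beyond neutralising the salts, minimise heating and stop by LC-MS.
- Wash with 1 M HCl to remove amines, then repeatedly with water to remove oxazolidinone. Finish with trituration or one automated column.

Trial this on two substrates, including a hindered one, and check the crude for diastereomers. Alongside, try the sulfamoyl chloride, which avoids hot base and may be quicker. Heat the amino ester hydrochloride with sulfuryl chloride in acetonitrile without base, then couple in dichloromethane, adding triethylamine last at 0 °C and stirring for 30 minutes at room temperature. Sulfuryl chloride can attack electron-rich aromatic or sulfur-containing side chains, so add those partners second.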